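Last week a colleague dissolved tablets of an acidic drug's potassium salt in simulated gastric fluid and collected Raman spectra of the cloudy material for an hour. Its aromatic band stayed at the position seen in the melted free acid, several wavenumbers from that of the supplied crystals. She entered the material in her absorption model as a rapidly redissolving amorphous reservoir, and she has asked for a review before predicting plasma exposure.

Matching one band to the melt is customary, but it argues only against the crystals she measured. Another polymorph could share that position, even keep the droplets' shape, and redissolve more slowly than her model assumes. Before predicting exposure, she should sample the tablet surface, cloud and sediment separately throughout the hour. She should compare whole spectra and immediately test each wet sample for crystalline order by polarized microscopy or diffraction. The amorphous input is justified only where and when the whole spectrum matches the melt and no order is detected.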